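A psychologist might assume that four attracting points, one per quadrant, describe how remembered dots drift across a picture. But a four-point fit can only return four. Further regions get merged, and the fitted positions shift to cover them.

Biologists who freeze a roughly clustered cell family tree and refit its dates can greatly overestimate growth, possibly because misplaced cells force divisions early. In both cases, adjustable quantities pay for an imposed mistake.

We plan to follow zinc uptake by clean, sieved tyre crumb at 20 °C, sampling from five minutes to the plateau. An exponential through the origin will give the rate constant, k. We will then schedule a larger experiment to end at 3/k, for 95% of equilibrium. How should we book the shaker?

The schedule inherits whatever the curve takes for granted.

| Case | Imposed | Distorted |
|---|---|---|
| Dots | Number of regions | Positions |
| Cells | Tree shape | Growth rate |
| Crumb | One exponential from zero | k |

Plastic particles often absorb unusually fast while diffusion layers develop inside them. An exponential forced through zero accommodates this by inflating k, up to about tenfold, while still looking convincing. Rubber may behave likewise, in which case you would stop well short of equilibrium.

Check before booking. Fit q = qe − (qe − q0)exp(−kt), leaving the intercept q0 free and omitting (0,0), even though the crumb starts clean. If q0 is negligible and the constants agree, keep your schedule. Otherwise, use the refitted k provisionally, and confirm the finishing time against the measured plateau.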